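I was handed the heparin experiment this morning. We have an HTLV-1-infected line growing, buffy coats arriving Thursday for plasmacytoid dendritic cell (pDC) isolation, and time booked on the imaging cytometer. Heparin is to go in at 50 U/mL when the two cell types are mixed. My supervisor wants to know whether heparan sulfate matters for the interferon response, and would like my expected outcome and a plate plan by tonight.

What will the heparin actually meet? These cells are intact, so their virus is packed in surface matrix. Competition that works on free virions may fail there, and long, charged chains could stick matrix to pDCs. I will predict more contacts and more interferon. That outcome would not rule out a role for heparan sulfate. Support is slim and bridging is inferred, so I need doses around 50 U/mL.

I will plate 20,000 cells of each type, compare within donors, and read interferon at 20–24 hours. Parallel low-adherence wells with fluorescent infected cells get a gentle harvest, fixation and CD123 staining at 4–5 hours. From about 8,000 imaged events, I will calculate verified conjugates / (conjugates + both kinds of single cell).

Supernatant and a 0.4 µm transwell will test contact dependence. The envelope's receptor-binding domain will be my inhibitor. To claim adhesion, I need heparin to leave a TLR7 agonist response unchanged. Biofilm isolated without heparin will test effects beyond pairing. Transmission gets its own reporter plate, since it may stay flat.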